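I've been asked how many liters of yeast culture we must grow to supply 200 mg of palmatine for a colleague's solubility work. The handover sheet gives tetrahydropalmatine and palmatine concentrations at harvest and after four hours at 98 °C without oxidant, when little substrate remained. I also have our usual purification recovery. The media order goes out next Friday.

My volume depends on attainable palmatine, and that sheet could make me order fourfold too much. Substrate vanishes early, while much of the missing material can still become product by 36 hours. I'll heat capped replicates, assaying twice daily until palmatine holds steady within replicate error.

My net molar yield is palmatine gained since harvest divided by starting substrate. I can't guess it, since anything from about a third to 80% is plausible. The liters needed are then 200/[recovery × (harvest palmatine + 0.99 × yield × harvest substrate)], with concentrations in mg/L.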